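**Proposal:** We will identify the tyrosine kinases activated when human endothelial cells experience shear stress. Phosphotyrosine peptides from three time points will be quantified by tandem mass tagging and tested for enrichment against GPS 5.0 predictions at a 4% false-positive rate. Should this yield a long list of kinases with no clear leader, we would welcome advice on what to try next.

**Review:** Your analysis relies on each model's most confident predictions also being its most characteristic. These are separate properties. If different models rank the same entries highest, raising the bar strips away the entries that distinguish them, and tests on the resulting lists become near repeats of one another.

For human GPS 5.0 tyrosine kinases, substrate sets overlap more at 4% than at 15%, and the overlap connects distantly related enzymes. One possible reason is that training steers the best scores towards heavily studied phosphosites. A crowded ranking could therefore reflect one cluster of flow-responsive sites credited to many kinases. You might wrongly report broad activation, or tighten further with no reason to expect improvement.

The fallback should be to loosen the cutoff, and I would evaluate this before collecting data. From unfiltered scores on known phosphosites, make sets at 15%, 9% and 4%. For each pair, divide shared sites by the sites in either set, and count kinases with any partner at about 0.5 or above. Draw those pairs as a network to see whether they cross families. At 4%, check whether kinases per site rise with database listings, which would suggest study bias. Then adopt the least overlapping cutoff that covers enough sites, probably 15%, and interpret any remaining clusters jointly.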